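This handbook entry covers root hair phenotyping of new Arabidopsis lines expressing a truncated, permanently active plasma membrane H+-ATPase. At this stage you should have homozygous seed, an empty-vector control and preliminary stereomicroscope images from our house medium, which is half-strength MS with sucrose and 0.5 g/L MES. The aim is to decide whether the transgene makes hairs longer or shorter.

These roots release more acid than the roughly 2.5 mM MES in house medium can control. Acidified agar shortens hairs, so house plates alone can rank the lines backwards.

1. Pour house plates and matching plates with 10 mM MES (2.13 g/L monohydrate). The pair reveals whether the phenotype depends on buffering.
2. When preparing both media, adjust to pH 5.7 with KOH and preferably equalise potassium, because high potassium affects activated lines.
3. Sow every line on both. Also sow controls at pH values from 5.7 to 5.0 to isolate the response to acidity.
4. Image at one age, about three days, so that development is comparable.
5. Measure several hundred hairs per group and average by seedling, since hairs on one root are not independent.
6. Test the genotype-by-buffer interaction. A transgenic deficit that is lost or reversed at 10 mM implicates medium acidification.
7. Check the pH beside the roots, because 10 mM has not been optimised. If it still falls, test more MES and confirm that controls grow normally.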